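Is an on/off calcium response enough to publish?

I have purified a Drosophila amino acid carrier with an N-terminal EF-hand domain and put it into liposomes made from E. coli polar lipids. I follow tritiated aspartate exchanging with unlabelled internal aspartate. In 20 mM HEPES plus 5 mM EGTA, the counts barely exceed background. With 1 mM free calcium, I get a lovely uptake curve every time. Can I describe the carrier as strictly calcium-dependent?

Uptake into liposomes depends on the membrane as well as the carrier, and anionic lipids draw counter-charges from divalent cations. Your EGTA buffer supplies none and has little salt. This can abolish uptake, so calcium could produce your curve even with an unregulated protein.

Make new vesicles with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Then keep about 1.5 mM free Mg²⁺ in both assay conditions and in the gel-filtration and wash buffers. For the calcium condition, about 6 mM CaCl₂ with 5 mM EGTA leaves 1 mM free. Nearly all the magnesium is then unbound, so adjust its total to match, and reset the pH to 7.4.

Run the transport domain alone alongside, plus a folded mutant with alanines replacing the calcium-coordinating residues. Compare initial rates per mole of incorporated protein. Claim regulation only if the wild type responds with magnesium present and neither control does.

The membrane explanation is inferred from work on one carrier, so use a leakage assay if you want to assert that mechanism.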